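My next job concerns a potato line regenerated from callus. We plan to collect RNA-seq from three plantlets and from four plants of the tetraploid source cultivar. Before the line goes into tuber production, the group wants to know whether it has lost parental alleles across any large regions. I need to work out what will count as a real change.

These reads will come from pieces of separate plants, each descended from cells that divided many times in culture. Sharing a line name does not guarantee that they share a genome. For one chromosome in a triploid banana line, it is established that plantlets differ in large allele losses, that plants can be chimeric, and that demanding agreement erases even the predominant loss. I don't know whether this potato behaves that way, but I have no grounds to exempt it.

I will therefore set each plantlet against the parent individually. Usable sites must be heterozygous in all four source plants, with depth over 10 and at least six reads per called allele. I will plot those that turn homozygous and keep clusters across adjacent genes, even in a single plantlet. Testing each source plant against the other three gives me the background.

Silencing can look the same in RNA, so candidates need DNA genotyping in dozens of plantlets and in several organs of a few. I will use agreement only if we later want point markers.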